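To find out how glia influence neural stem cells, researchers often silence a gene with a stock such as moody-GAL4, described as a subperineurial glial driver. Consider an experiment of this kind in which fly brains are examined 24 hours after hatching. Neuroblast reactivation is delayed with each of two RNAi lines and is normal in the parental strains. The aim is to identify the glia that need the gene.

**1. Does this establish a subperineurial requirement?**

No. Here the driver also labels almost half of neuropil glia, so either population or both could be responsible. Both RNAi lines share that ambiguity.

**2. What should be counted?**

That estimate rests on limited evidence, so express a nuclear reporter at the assayed age. Classify the brain's Repo-positive nuclei by position, then calculate each subtype's labeled fraction.

**3. How should the conclusion read?**

It should name every substantially labeled population. A delay that persists when neuropil glia are spared would support the subperineurial claim.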